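Read a plant sugar's mass spectrum hastily, and you may add together two peaks that belong to different compounds. The heavier looks like the same sugar holding potassium instead of sodium, but oxidation produces a nearly identical shift. The sum then overstates the original sugar and erases the oxidised one.

A quick look at a gel can also condemn a good knockout mouse. Transcripts from a retrocopy, a spliced duplicate elsewhere in the genome, amplify to the same length as those of the deleted gene. In both examples, the measurement has just one axis, and it takes an independent property to tell the occupants of a position apart.

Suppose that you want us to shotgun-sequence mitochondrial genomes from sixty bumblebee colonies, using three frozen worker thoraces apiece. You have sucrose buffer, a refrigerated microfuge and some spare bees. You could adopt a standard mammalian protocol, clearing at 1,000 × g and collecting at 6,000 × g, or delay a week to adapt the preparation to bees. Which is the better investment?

The borrowed protocol also relies on one axis, settling speed, and cannot separate particles that coincide on it. Mitochondria are the expected occupants of its pellet, while nuclear material could be there unannounced, leaving sixty libraries short of coverage. The independent property available to you is gene content.

We recommend taking the week. In moth thorax, so much nuclear DNA remains after 1,000 × g that the 6,000 × g pellet brings no enrichment. Small or shattered nuclei may be responsible, and bees need their own test.

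Divide cleared homogenate four ways, and spin at 2,000, 4,000, 6,000 or 8,000 × g. Move each supernatant to a new tube and collect at 13,000 × g, always spinning for 10 minutes at 4 °C. Measure a mitochondrial and a single-copy nuclear gene by qPCR in all pellets and the original homogenate. Use whichever intermediate force gives the highest final ratio with adequate yield, and submit only the 13,000 × g material.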